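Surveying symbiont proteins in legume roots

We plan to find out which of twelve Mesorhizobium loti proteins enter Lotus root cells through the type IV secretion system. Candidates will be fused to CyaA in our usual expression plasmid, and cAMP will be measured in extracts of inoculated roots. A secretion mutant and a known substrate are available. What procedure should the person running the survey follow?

1. Make two fusions for every candidate, one with CyaA at the N-terminus and one with it at the C-terminus. Some type IV effectors give a good signal from only one end, and relatives can differ in which end is better. Whether rhizobial proteins behave this way is not established, so cover both possibilities. A single design could leave real substrates off the list.
2. Keep the backbone and promoter identical within each pair, so that reporter position is the only design difference. Omit the second fusion only if that same protein already gives a secretion-dependent signal with the first.
3. Introduce every construct into wild type and the secretion mutant, then confirm expression by anti-CyaA blot. Each orientation needs its own mutant comparison.
4. Include uninoculated roots, bacteria expressing CyaA alone, and the known substrate fusion. The first two establish background, and the third shows that you can detect delivery.
5. Inoculate plants in parallel and harvest when the known substrate gives a clear signal. Wash and extract the roots, measure cAMP by immunoassay, and normalize all samples in the same way so that they can be compared.
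6. Evaluate the two fusions individually. A signal above background that clearly falls in the mutant supports secretion-dependent delivery, while one that persists does not. A negative from one end settles nothing, even when the protein is expressed.
7. When both are negative and controls work, inspect the blots and assay calmodulin-stimulated cyclase activity in bacterial lysate. Scarce, clipped or inactive fusions can hide delivery, so repair and retest them. Enter "translocation not detected" at that harvest time for intact, active pairs, and "inconclusive" if you cannot check.
8. List as substrates all candidates with a secretion-dependent signal from either fusion, and note which construct to use in later work.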